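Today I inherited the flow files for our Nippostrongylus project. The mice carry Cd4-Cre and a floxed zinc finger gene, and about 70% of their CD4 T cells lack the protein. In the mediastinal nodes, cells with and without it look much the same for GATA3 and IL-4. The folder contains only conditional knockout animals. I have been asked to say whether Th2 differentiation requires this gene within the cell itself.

I am tempted to answer no, but I cannot tell whether both populations succeeded or both failed. These cells induce each other through IL-4. If the deleted majority supplies too little, the escapers could stall as well and hide a real requirement.

First I need Cre-negative mice challenged alongside the knockouts. If escapers match them, my internal comparison stands. If escapers fall short, it is inconclusive. I should also genotype sorted escapers, since leftover protein or loss of one allele could fool me, and cytokine shortage is only my best guess.

With impaired escapers, mixed chimeras will decide it. I will put equal amounts of CD45.2 mutant and CD45.1/CD45.2 control marrow into irradiated CD45.1 hosts, expecting 1 − 0.5 × 0.7 = 65% gene-sufficient cells. After at least eight weeks I will infect, gate out host cells, stain for the protein, and run a paired test on donor GATA3+ IL-4+ frequencies.

I will call the defect intrinsic if mutants lag beside robustly responding controls, and probably environmental if both recover. If neither responds, I need a smaller mutant share.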